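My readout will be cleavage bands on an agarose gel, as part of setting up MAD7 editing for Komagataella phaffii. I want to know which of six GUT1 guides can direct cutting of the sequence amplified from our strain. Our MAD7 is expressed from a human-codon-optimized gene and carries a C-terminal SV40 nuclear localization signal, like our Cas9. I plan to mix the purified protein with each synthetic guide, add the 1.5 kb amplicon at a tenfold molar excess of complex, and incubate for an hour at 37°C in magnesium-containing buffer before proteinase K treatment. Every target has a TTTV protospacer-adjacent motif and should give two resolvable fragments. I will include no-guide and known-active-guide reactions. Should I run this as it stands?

The gel will register double-strand breaks in naked DNA, with the fragment sizes showing where they occurred. What matters is whether you could get those bands without guide-directed cutting, or miss them with a working guide.

The human codon optimization could affect how much MAD7 a cell makes, but you are adding purified protein, so translation is already behind you. Likewise, it makes no difference here whether the SV40 signal works in K. phaffii, since there is no nucleus to enter. If the tag or the purification had inactivated the enzyme, your known-active guide would reveal that.

A contaminating nuclease could degrade the amplicon, but it would also act in the no-guide reaction and would hardly produce the particular pair of fragments predicted for each guide. MAD7 itself deserves a closer look because, as a Cas12a-type enzyme, it becomes a nonspecific nuclease after recognizing its target. That activity strongly favors single-stranded DNA, however. It may trim ends or cause some smearing over an hour, but your duplex fragments should remain recognizable, and the positive control will show how well products survive.

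As for missing real cuts, the enzyme can hold on to cleaved DNA and shift or obscure the bands, but proteinase K releases it. Limited turnover is covered by the tenfold excess of complex, and you have already established that the fragments should resolve. TTTV motifs, magnesium and 37°C all suit MAD7. A guide that misfolds or mismatches your strain's sequence might fail, but that is exactly the sort of failure you want to detect.

Finally, excess enzyme and a long incubation can take both moderate and excellent guides to completion, and an amplicon has no chromatin. That would limit a ranking of editing efficiency in cells, but you are asking only which guides can cut this sequence.

Yes, run it as it stands, and score a guide as active when it gives the two predicted fragments and the no-guide reaction does not.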